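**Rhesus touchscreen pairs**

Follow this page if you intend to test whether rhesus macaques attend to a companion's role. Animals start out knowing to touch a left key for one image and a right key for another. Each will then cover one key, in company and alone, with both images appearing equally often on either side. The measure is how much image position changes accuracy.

1. Tabulate absolute solo accuracy and withholding for each image, because labs' results differ. Expect near-constant responding, which occurs in capuchins, marmosets and Tonkean macaques and erases any position effect by fixing accuracy at 50%.
2. For constant responders, first try rewarding correct touches and correct withholding with central images, using 5 s error timeouts. Joystick capuchins show a solo effect after such training, although it is untested in rhesus on touchscreens.
3. Retest alone, since the control needs selective withholding. Include only animals that skip the companion's image clearly more often than their own.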